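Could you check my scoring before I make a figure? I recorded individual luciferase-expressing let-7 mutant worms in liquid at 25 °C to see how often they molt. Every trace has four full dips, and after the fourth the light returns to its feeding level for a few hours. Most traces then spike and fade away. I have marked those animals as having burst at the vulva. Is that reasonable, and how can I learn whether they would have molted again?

Yes, bursting is the reasonable reading. A spike raises concern about unshed pharyngeal cuticle when it takes the place of an expected dip. Your animals finish the fourth dip and resume feeding, and they spike soon afterward, just when let-7 mutants are known to rupture. Keep your scoring and proceed as follows.

1. Record four completed molts per animal, along with the time from the end of the fourth dip to the spike.
2. Present four as a minimum for animals that burst, because rupture ends your chance of seeing another molt.
3. Repeat the recording with cdk-1 RNAi to block vulva formation. Run empty-vector controls alongside, in the same medium and at the same temperature.
4. Verify that the controls still burst and the treated animals stay intact, and record long enough to cover at least one more lengthened stage.
5. Number the dips in order within each trace.

A fifth dip in the protected animals would show that the molting cycle continues beyond its normal end. Give the culture conditions in the legend.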